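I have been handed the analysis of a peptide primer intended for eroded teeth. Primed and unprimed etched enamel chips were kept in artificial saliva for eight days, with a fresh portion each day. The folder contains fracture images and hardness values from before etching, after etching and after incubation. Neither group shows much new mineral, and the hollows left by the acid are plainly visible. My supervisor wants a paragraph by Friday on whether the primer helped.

I will compare hardness recovery between the groups, calculating (treated − etched)/(sound − etched) for each chip, and take the answer at face value. I would hesitate if a concentrated calcium phosphate bath had buried both groups in jumbled crystals, since that can disguise a working primer. These chips, however, had over a week in artificial saliva and accumulated almost nothing, so a gentler rerun is unnecessary. If recovery is similar, I will report no detectable benefit under these conditions and give the confidence interval.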